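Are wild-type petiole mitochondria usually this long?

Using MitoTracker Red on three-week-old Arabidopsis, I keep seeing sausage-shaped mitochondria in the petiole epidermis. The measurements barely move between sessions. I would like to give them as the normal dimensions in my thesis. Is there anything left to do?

Best answer: Yes, measure unstained plants carrying a stable mitochondrial fluorescent protein, and use those for your baseline. Keep the cell layer and light history the same, and average the per-plant median lengths. MitoTracker Red can inflate apparent size and elongation, and repeating the staining repeats the error. Evidence on its magnitude is sparse, so check yours by comparing dyed and mock-treated reporter plants in the reporter channel. The dye can still reveal a strong treatment effect, but present your current values as stained lengths that may run high.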